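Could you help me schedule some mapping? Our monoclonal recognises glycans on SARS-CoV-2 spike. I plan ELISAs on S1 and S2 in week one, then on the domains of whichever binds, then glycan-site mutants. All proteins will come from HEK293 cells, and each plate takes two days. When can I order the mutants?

Mismatched expression hosts would be the usual concern, but yours all match. What threatens the schedule is that a large piece decides whether its smaller parts ever get tested.

Binding needn't carry over between nested fragments. Moving the ends may alter epitope exposure or sugar processing, though neither explanation is established. Here a blank S1 well would eliminate the N-terminal domain (NTD), and you could spend weeks searching elsewhere.

An antibody can miss S1 yet bind NTD as strongly as the trimer, even with one host throughout. So in week one, run trimer, S1, S2, NTD and receptor-binding domain together, with control antibodies for each. Order mutants once a domain binds, removing each of its N-linked sites individually, including those carrying complex glycans. Then reserve a second round for candidate knockouts, singly and combined, in the soluble trimer, along with a construct lacking that region.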